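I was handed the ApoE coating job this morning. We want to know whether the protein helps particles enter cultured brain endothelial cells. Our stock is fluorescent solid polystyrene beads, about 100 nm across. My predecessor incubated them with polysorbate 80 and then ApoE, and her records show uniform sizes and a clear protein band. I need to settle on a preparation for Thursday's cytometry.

Is there any reason to change her recipe? Polysorbate would worry me with electrostatic siRNA polyplexes, where it can wipe out uptake despite normal sizing and better ApoE binding. These beads are solid polystyrene, though, and precoating is routine for solid particles. I will keep it.

I will apply polysorbate, add ApoE, wash and recheck the size. Then I will give the cells equal doses of bare, surfactant-only and fully coated beads, account for surface-bound signal, and compare their fluorescence as usual.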